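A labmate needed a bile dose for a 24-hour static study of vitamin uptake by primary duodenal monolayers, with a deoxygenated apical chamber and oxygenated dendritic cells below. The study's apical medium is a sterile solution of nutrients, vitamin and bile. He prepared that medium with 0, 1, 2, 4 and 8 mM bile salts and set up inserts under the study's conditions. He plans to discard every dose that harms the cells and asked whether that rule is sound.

His rule is sound. Rejecting a dose on bile-only wells can mislead when the final culture also contains live commensals, because bile and bacteria can offset each other's damage. His apical medium is sterile in the study itself. The wells he has prepared therefore already represent the whole system, and any injury in them is injury he should expect during the uptake measurements. He can proceed with an ordinary tolerance series.

1. Keep the dendritic cells, medium, exposure time and oxygen conditions identical to those of the study. Tolerance measured in air would not be a safe substitute, because hypoxic cells can be more vulnerable to bile.
2. Run every concentration in replicate, holding bile salt to phosphatidylcholine at 4:1. The bile-free hypoxic inserts serve as the reference.
3. Stain for live and dead cells at 24 hours. A continuous sheet under brightfield does not establish that the cells are alive.
4. Measure Lucifer Yellow passage. Multiply basal volume by basal concentration, then divide by the product of membrane area, assay time and apical concentration to obtain permeability. This matters for his purpose, since vitamin leaking between cells could be mistaken for transport through them.
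5. Set acceptable margins from the spread among replicates, and discard doses whose viability or permeability is worse than the reference by more than those margins. Check basal cytokines too if inflammation would affect his interpretation.
6. From the remaining doses, take the one closest to the fasted level of about 4 mM, and confirm it in each donor he uses.

If 4 mM damages the monolayer, he should use a lower passing dose, check that the vitamin stays dissolved, and report that the bile concentration is below the typical fasted value. He has no reason to add inoculated wells, since any protection they offered would be missing from his actual experiment.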